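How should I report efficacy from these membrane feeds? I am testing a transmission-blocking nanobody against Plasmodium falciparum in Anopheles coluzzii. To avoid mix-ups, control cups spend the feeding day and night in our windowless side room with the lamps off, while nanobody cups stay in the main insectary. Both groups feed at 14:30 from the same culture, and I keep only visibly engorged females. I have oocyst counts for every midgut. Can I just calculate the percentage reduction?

Data like yours arise when a sensible effort to separate groups also gives them different lighting. Anopheles coluzzii kept dark from a few hours before a meal until the next morning have higher oocyst prevalence and intensity. This happens at the same feeding hour and with similar meal sizes, so your precautions do not remove it. Expect your controls to be more infected even if the nanobody does nothing.

No model can separate treatment from room and lighting in your existing counts. Repeat the feeds as follows.

1. Above all, give every cup the same lighting. Keep them dark for three hours before feeding, under foil during it, and in opaque containers for about 18 hours afterwards. Then resume the 12:12 cycle.
2. Put both arms in each room, using identical enclosures. Check temperature and humidity inside them.
3. To measure the lighting effect in your own colony, split each cohort and culture between dark and lit cups in one incubator over several feeds. Compare meal sizes in a subsample, for example by red cell counts per midgut.
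4. Fit a binomial model to prevalence and a negative binomial model to counts, adding zero inflation if needed. Make treatment fixed, along with lighting where you varied it, and make feed and cup random. Inspect each feed separately too.
5. Look for controls with at least 50% prevalence and five oocysts per midgut. Report these values with efficacy, 100 × (1 − treated/control). Calculate it for both outcomes, because prevalence saturates as intensity climbs.

The evidence is limited to one laboratory, colony and parasite strain, which is why step 3 is worthwhile. The mechanism is unknown, as is the part of the dark period that matters most, so match the whole period. If you move to morning feeds, verify the effect again.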